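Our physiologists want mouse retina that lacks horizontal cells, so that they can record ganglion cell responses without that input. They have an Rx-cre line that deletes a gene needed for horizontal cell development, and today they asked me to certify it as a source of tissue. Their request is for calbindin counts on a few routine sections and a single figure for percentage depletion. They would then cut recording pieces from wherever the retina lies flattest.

What they really need from me is a location. Rx-cre may delete everywhere in nasal retina but only in patches across the remainder, leaving progenitors that can still make horizontal cells. Routine dorsoventral sections could lead me to reject a line with a usable nasal region. A single average could also send my colleagues to record from tissue that still has the input they want removed.

I will work in this order.

1. I will mark the top of each eye before taking it out and write down which side it came from. The physiologists must do likewise.

2. I will stain oriented wholemounts for the deleted gene's product, using a Cre reporter as support if possible. The nasal tendency is known only qualitatively and from one colony, so our own map takes precedence. I will outline the deleted territory before looking at calbindin.

3. I will section one eye per animal from nasal to temporal through the optic nerve head. Nasal counts, compared with controls at matching eccentricity, will decide whether the line is suitable. Temporal counts will be reported apart.

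4. I will wholemount the partner eye and count a central and a peripheral field in each quadrant, sized to hold plenty of horizontal cells in controls. Average density multiplied by area gives the overall figure they requested, but the quadrant densities tell them where to cut.

5. Calbindin also labels some inner retinal neurons, so I will count only cells beside the outer plexiform layer and confirm depletion with another horizontal cell marker. I will check other cell types around the whole retina, as secondary losses may ignore deletion boundaries.

6. If mature horizontal cells normally make the target protein, I will stain the leftover ones for it. Its presence means that they escaped recombination. Its absence means that some persist despite deletion, so even fully recombined tissue may not be free of them.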